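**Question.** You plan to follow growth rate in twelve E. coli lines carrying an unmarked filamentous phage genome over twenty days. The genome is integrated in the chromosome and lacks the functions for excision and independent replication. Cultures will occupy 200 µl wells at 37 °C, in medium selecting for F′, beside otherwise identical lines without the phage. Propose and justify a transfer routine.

**Model answer.** Carrying an unselected element through many generations raises the question of how it reaches each daughter. Elements that exist as separate copies can be shared unevenly and eventually lost. This is probably why M13 can disappear from passaged cultures that still grow well, and why such cultures merit about 1% uninfected ancestor per transfer and direct tests for phage.

That route to loss requires copies that can part company with the chromosome. This genome is fixed within it, so every daughter receives it just as she receives any other chromosomal gene. There is no shortfall in inheritance for new infections to make up.

Ordinary serial dilution is therefore appropriate. Move 2 µl of each culture into 196 to 198 µl of fresh medium daily, add no ancestral cells, and measure growth as planned.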